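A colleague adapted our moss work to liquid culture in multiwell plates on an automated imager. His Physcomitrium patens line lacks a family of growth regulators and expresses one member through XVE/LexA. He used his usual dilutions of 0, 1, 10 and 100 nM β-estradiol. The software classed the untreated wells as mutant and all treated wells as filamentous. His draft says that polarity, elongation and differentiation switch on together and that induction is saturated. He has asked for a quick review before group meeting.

Repeat the run with closely spaced doses below 1 nM. Use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM, with equal solvent throughout. An entire graded rescue can fit between his untreated well and his first dose, with one doubling separating developmental states. His layout would make such processes appear to return together.

The saturation claim needs the 1 µM wells, because expression in some lines keeps climbing that far. If they show more transcript or better rescue than 5 nM, he should titrate from 1 nM to 1 µM.

The rest of the run should go as follows.

1. Preculture on enough estradiol to obtain protoplasts, starting with about 1 nM. Regenerate for two days before distributing them.
2. Include wild type at every dose to check that it is unaffected, and confirm that the rescue line reverts to the null form in solvent.
3. On day five, measure cell shape, subapical cell length and caulonema frequency separately. A two-class image label hides partial rescue.
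4. Move colonies to ammonium-free medium at the same doses and score gametophores at four weeks. State the culture format, since thresholds may differ between liquid and agar.
5. Order the processes by the dose at which each appears. Low-dose transcripts may sit near the RT-qPCR detection limit, and twice the dose need not mean twice the expression.
6. Calculate the fraction restored as transgene transcript abundance divided by the summed abundance of all family members in wild type. It may level off below one. It can also overshoot enough to impair growth, so measure it before blaming weak induction.
7. Compare the intermediate forms with any partial knockouts available.

The suggested low doses derive from a single ROP2 construct. If his transitions fall elsewhere, he should recentre on them in twofold steps.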